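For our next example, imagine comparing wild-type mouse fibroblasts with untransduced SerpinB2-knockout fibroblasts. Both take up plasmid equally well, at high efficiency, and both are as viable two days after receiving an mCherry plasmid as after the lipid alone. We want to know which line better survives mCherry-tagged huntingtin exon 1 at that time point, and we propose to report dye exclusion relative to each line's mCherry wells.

Whenever you divide by a control, ask what that control does to the cells. You may recall that mCherry becomes toxic to SerpinB2-knockout fibroblasts when they carry an empty GFP retroviral vector. In a comparison involving that derivative, dividing by the tag hides the damage it has in common with huntingtin, and you need each line's reagent-only wells as your baseline.

Now look at the cells in front of us. Neither line carries that vector, and the tag costs neither of them any viability at our time point. Both are well transfected, so a loss is not being buried among cells that never received the plasmid. There is no control toxicity for the division to hide.

The tag is actually the better reference here. Those wells have received DNA and made a foreign protein, and you can gate them on red fluorescence just as you gate the huntingtin wells. So we proceed as proposed: divide huntingtin viability by mCherry viability within each line, and compare the two ratios.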